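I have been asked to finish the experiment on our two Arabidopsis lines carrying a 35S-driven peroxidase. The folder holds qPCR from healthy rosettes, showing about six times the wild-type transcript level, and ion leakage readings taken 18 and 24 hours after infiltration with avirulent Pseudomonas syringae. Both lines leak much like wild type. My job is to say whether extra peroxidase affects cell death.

First I need to know whether those leaves had extra peroxidase. Within a day of infiltration, 35S output can fall, persist or rise. Labs disagree for unknown reasons, so I must check our construct. Native gene induction could also erase that sixfold lead.

I'll repeat the experiment with mock controls, splitting leaves from both lines and wild type between leakage, transcript and protein assays at 18 and 24 hours. Using infection-stable references, I'll divide total product in infected transgenics by that in infected wild type. Without an excess there, unchanged leakage cannot answer the question.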